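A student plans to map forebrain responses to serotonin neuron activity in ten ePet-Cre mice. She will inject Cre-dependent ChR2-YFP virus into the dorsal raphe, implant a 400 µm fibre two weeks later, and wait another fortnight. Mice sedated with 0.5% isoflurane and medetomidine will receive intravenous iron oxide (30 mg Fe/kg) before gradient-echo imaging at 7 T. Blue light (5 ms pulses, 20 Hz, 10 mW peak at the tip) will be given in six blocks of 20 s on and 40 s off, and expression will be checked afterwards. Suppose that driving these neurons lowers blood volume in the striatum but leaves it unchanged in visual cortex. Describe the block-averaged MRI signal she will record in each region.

The signal depends on iron oxide, which stays in the plasma and dephases nearby water. When striatal blood volume falls, each voxel holds less iron, T2* lengthens and the image brightens. Clearance of a blood-pool agent adds only slow drift relative to a one-minute cycle. Reduced flow could also raise deoxyhaemoglobin and darken the image, but at 30 mg Fe/kg the iron effect should dominate at 7 T, so this would only trim the response.

Light absorbed near the fibre becomes heat, which could produce a stimulus-locked artefact. However, the 10% duty cycle gives just 1 mW during a train, implying warming of roughly a few tenths of a degree at most near the tip. The striatum and visual cortex are millimetres away and should warm too little to alter their signals.

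The block-averaged striatal signal should therefore rise above baseline within several seconds of light onset, plausibly by roughly one to a few percent, remain raised through the 20 s train and recover during the 40 s rest. The visual cortex trace should stay flat within noise. The striatal response becomes negative only after conversion to blood volume.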